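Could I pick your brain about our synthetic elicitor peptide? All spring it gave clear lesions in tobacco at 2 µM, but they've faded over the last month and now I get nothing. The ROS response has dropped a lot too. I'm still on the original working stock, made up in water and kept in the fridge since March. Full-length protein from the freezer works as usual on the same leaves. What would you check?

I'd suspect the working stock. Peptides kept in water in the fridge for months often deteriorate, and your active full-length protein shows that the leaves and assays are fine.

Dissolve some dry peptide, or thaw an untouched aliquot, and compare it with the old stock in a ROS dilution series from about 2 nM to 2 µM. Infiltrate both at 2 µM too. If the fresh one works, bin the old one. If you have no reserve, reorder now.

The likely routes are these:

- Microbes or trace proteases have degraded it, even if it looks clear. Use sterile water and freeze the replacement.
- It has oxidised, particularly if it contains methionine, cysteine or tryptophan. Use degassed water, avoid DMSO and keep it dark.
- It has stuck to the tube or aggregated. Use low-binding tubes and avoid storing dilute solutions.

If freshly dissolved peptide also fails, check it by LC-MS or replace it, because damp powder deteriorates too. Gains of 16 Da suggest oxidation, while shorter fragments indicate cleavage.

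Make the next stock at about 1 mM if solubility allows, keep single-use aliquots at −80 °C, and dilute on the day. Let the powder reach room temperature before opening it. I'd also repeat any important comparisons made with the ageing stock, since potency probably fell before the lesions did.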